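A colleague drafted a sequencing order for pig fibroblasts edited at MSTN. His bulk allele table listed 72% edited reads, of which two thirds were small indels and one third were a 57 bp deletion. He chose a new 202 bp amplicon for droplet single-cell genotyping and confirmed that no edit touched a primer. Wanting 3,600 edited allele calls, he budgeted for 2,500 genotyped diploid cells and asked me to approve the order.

I would raise the budget to 3,750 genotyped cells. Checking the primer sites was sensible, but it does not establish that an allele will be detected. In a short droplet amplicon, deletions of more than about 40 bp may yield too few reads to be called. His deletion shrinks the product to 145 bp, well under the approximately 170 bp at which recovery becomes doubtful.

The order should therefore rest on the small indels alone. Multiplying 72% by two thirds gives an expected reported rate of 48%, assuming that missed alleles are read as wild type. The cell requirement becomes 3,600/(2 × 0.48), or 3,750. As drafted, the run could fall short by a third.

This is a cautious estimate from sparse evidence, so he should first put one culture through both assays and overlay the indel-length histograms. If the 57 bp peak holds its share, his original budget stands. If that peak alone shrinks, he should keep the larger order and distrust apparent zygosity at this locus.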